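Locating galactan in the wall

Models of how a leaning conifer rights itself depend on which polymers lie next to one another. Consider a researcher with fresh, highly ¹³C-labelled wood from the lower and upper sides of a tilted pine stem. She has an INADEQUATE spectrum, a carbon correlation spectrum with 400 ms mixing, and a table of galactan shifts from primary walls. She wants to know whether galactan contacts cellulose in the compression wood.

Assign the galactan in this wood by short-mixing difference slices before interpreting any contact. Run cross-polarisation proton-driven spin diffusion with 30 ms mixing on each side of the stem, keeping acquisition and processing identical. Extract the galactose C4 slices, at 78.5 ppm for 4-linked units and 69.5 ppm for terminal units. From each compression-wood slice, subtract k times its opposite-wood counterpart. Start with the k that equalises cellulose C4 at 89 ppm, then retain only peaks whose positions survive changes in k. Each difference should contain a whole galactose pattern.

The existing data cannot replace this step. Primary-wall galactan is mobile, whereas compression wood galactan is comparatively rigid and disordered even when fresh. Its broad resonances overlap cellulose, and INADEQUATE traces only fragments. At 400 ms, transfer within residues is mixed with transfer between polymers, so galactan's own C4–C1 peak near 105 ppm could be mistaken for a cellulose contact.

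Once the shifts are known, seek long-mixing cross peaks to cellulose positions that galactan does not share. Because the approach rests on one pine species, support the assignment with sugar analysis or immunolabelling.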